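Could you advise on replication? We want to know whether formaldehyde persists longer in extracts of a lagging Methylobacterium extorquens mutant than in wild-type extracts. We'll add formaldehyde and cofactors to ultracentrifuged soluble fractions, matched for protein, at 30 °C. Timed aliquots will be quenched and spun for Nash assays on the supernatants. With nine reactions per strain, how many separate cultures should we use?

You are using a supernatant to report what enzymes are exposed to, which can mislead when a barrier separates the two. The reading then depends on escape as well as accumulation. That is how an intact mutant can put extra formaldehyde into its medium while holding a normal amount inside.

Your soluble fractions have no such barrier. The enzymes sit in the very liquid you sample, so the supernatant assay suits the question, and all nine reactions can go toward it. Grow three independent cultures per strain, make one extract from each, and run each in triplicate. Average the triplicates and compare clearance rates with three biological replicates per strain.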